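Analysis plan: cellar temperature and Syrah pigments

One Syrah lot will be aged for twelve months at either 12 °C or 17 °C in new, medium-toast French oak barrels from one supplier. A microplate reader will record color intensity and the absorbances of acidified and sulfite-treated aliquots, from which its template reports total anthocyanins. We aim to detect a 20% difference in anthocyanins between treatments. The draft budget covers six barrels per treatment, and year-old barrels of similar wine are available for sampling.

Each anthocyanin value arises by subtracting scaled sulfite-resistant color from total pigment color. As pigment polymerizes, the remainder shrinks and magnifies variation in either reading, in plates as in cuvettes. We therefore anticipate a between-barrel coefficient of variation (CV) of 30–50%, roughly ten times that of color intensity.

For 80% power at 5% significance, each treatment needs n = 2 × (2.8 × CV/20)² barrels. A provisional CV of 40% requires 63, so the budgeted six would probably miss the effect. Additional wells cannot substitute for barrels.

Before purchasing, we will split samples from individual year-old barrels between the plate assay and HPLC or the pH-differential assay. These alternatives can give CVs of 3–10%, although the evidence is limited and the reason unknown. We will choose the assay and recalculate n from this pilot, allowing extra barrels if n is small, where the formula is optimistic.

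If the count remains unaffordable, color intensity will become the primary outcome before filling. We will report each treatment's CV, calculated from barrel means, and its achieved confidence interval.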